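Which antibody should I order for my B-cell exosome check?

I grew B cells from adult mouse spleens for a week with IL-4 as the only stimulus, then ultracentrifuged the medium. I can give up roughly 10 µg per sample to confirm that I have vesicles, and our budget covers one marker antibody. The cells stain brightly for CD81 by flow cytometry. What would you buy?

The natural first pick is CD81, but buy anti-mouse CD9. Surface staining does not tell you what a vesicle blot will detect, and the answer changes with stimulation. A week in IL-4 alone yields vesicles with reliably detectable CD9, whereas CD81 and CD63 often fail to show. You get strong CD81 with LPS, and strong CD63 with LPS plus IL-4. A blank for either would not condemn your samples. Evidence here is slim, so try CD9 on a pilot first, non-reduced, looking for a 22–27 kDa band above processed cell-free medium.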